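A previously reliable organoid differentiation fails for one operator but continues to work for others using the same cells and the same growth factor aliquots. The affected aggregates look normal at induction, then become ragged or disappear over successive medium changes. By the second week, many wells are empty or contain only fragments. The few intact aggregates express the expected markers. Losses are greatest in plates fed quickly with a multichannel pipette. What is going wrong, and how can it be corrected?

The operator is most likely aspirating or shearing the aggregates during feeds. Normal markers in the survivors suggest the differentiation itself is fine.

1. Confirm it by counting aggregates before and after a feed, collecting the spent medium in a dish. Whole aggregates there indicate aspiration, while fragments suggest shear or tip contact.
2. Let aggregates settle, then aspirate slowly from just below the surface, leaving about 50 µL in a 96-well plate. Keep the multichannel level.
3. Dispense gently down the wall, and use wide-bore tips for transfers.
4. Split one plate with a successful colleague for a week to check the correction.

If losses continue, switch to a single-channel pipette over a dark background, or use more frequent half changes, adjusting additions to preserve final factor concentrations.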